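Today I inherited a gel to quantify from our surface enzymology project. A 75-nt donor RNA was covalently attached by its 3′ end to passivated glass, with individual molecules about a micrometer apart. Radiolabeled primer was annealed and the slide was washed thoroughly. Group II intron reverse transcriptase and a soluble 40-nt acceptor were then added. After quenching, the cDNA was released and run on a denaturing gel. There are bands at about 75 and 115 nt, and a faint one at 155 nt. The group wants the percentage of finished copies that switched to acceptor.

Before I assign bands by size, I should ask what else the enzyme could have copied. In solution, it can jump to another donor, at the end or internally, even if that donor is blocked. Leftover primer may also initiate directly on template ends. Under those conditions a band of the right length can be a mixture, and I would need sequencing to find its acceptor-containing share.

Here the donors are fixed about a micrometer apart. A 75-nt RNA spans only a few tens of nanometers even when stretched, so a cDNA finishing on one donor cannot reach another. Unannealed primer went out with the wash. The acceptor is the only new template available, and I can read the gel in the usual way.

1. I will use an unsaturated scan and subtract local background from every box, drawing the boxes consistently across lanes.
2. I will measure the 75-nt band together with any shoulder a few nucleotides above it. That shoulder reflects non-templated addition to finished copies, so it belongs in the unswitched total, U.
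3. I will leave out the primer and any shorter stops, since the question concerns only cDNAs that reached the end of the donor.
4. I will add the 115-nt and 155-nt bands to get S. The upper band fits a second switch onto another acceptor, and each molecule in it still counts as one switched cDNA.
5. I will leave the intensities uncorrected for length, because the label is in the primer and every product has one primer.
6. I will calculate percent switched as 100 × S / (U + S).

There is no reason to hold this up for band sequencing. I will send the group that percentage with the boxed image, stating that it describes tethered donors at the acceptor concentration and reaction time they used.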